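Can a signal pass every routine check and still belong partly to something else? In mass spectrometry of one minor microcystin, a cyanobacterial toxin, isomers share the target's mass, retention time and usual fragments. They swell the result until the analyst monitors fragments that distinguish them. Measuring a shared property more carefully never separates its owners.

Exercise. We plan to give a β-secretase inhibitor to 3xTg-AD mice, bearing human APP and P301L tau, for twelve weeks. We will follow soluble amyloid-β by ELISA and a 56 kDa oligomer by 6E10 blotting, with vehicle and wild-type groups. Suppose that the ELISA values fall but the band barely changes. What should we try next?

Solution. The oligomer is being recognised by one mobility, and an unresponsive substance sharing that mobility would mask any real decline. The band corresponds to the merged microcystin peak, although its extra occupant need not be a chemical relative. Human tau is a candidate, and is missing from wild-type. You could wrongly declare the oligomer drug-resistant.

Before raising the dose, find out whether the band needs human APP at all. Brain expressing only mutant human tau can show a 6E10 band of about 55 kDa, possibly a cross-reaction, though the evidence is sparse. Rerun the samples beside an age-matched tau-only hippocampal lysate containing at least as much human tau. Then compare tau-depleted and mock-depleted aliquots. If tau is responsible, depletion should weaken the band. Until it is identified, leave any band shared with the tau-only lane out of the drug's assessment.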